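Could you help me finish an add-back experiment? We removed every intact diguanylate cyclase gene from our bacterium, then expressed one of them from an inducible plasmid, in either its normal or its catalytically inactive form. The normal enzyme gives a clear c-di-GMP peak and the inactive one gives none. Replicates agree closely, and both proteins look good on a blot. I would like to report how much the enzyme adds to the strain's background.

Calling the background zero could credit your enzyme with c-di-GMP that was already there. A deletion strain can retain a nearly wild-type pool that vanishes when an inactive cyclase is expressed. Good blots and close replicates cannot exclude this. Findings differ between labs, so test your own strain.

1. Grow both expression strains beside the deletion strain and wild type carrying empty vector. Keep induction, selection and harvest phase identical.
2. Report active minus the empty-vector deletion strain as the net addition. Inactive minus that baseline is the dead protein's effect, while active minus inactive tests dependence on catalysis.
3. Record missing peaks as below the stated detection limit.
4. If the baseline is measurable, look for cyclase pseudogenes with a complete catalytic domain after the stop or frameshift. Test their expression against empty vector and a version lacking that domain, then delete the positives and compare with the parent.
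5. Confirm with a riboswitch reporter at several times and in different media.

Until then, write that the enzyme produces c-di-GMP and that the background is undetermined.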